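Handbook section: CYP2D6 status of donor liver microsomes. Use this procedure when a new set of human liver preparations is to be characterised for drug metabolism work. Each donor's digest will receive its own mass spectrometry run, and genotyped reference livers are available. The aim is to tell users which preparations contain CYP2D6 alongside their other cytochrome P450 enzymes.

In large protein families, a sample can yield a member's "unique" peptides without carrying its gene. A snake venom metalloproteinase does this, so test CYP2D6 before trusting two peptides.

1. Inject a strong positive, the routine washes, then a liver with both gene copies deleted. This reveals background with related P450s present.
2. Search references and donors identically, disabling match-between-runs to prevent borrowed identifications. If the negative has no unique peptides, ordinary rules may do.
3. Otherwise, compare each donor with that negative for coverage and for abundance of the same peptides, since detection alone cannot separate them. Exclude shared and never-detected stretches, which are uninformative.
4. Repeat for an abundant P450 expected in everyone, to expose poor loading.
5. Check representative and borderline donors by DNA, RNA or a specific antibody, because barely expressed protein can resemble none.
6. If donors are ever pooled with tandem mass tags, use intensities against deletion livers in that batch and verify independently. Negatives there can show nearly full coverage.
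7. Enter donors clearly above background as "present", and those with sparse, weak peptides as "probably absent".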